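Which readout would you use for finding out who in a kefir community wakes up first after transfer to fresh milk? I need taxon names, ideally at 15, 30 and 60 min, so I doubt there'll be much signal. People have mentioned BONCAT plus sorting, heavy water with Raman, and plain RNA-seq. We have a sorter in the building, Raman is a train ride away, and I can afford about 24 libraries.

I'd use RNA-seq. Transcription responds within minutes, and the reads name both bacteria and yeasts without waiting for label to accumulate.

Run four independent transfers sampled at 0, 15, 30 and 60 minutes, making 16 libraries. Spend six more on triplicate mock transfers into spent kefir at 15 and 60 minutes to control for handling, one on a milk blank, and one on a metagenome for mapping.

Have the milk at culture temperature, and sample grains or liquid consistently. Quench immediately, clear casein with cold citrate, and bead-beat hard. Rehearse this first, since extraction from milk is the likeliest failure. Add a fixed spike of foreign cells before extraction, deplete bacterial and yeast rRNA, and aim for about 20 million reads per library.

Score waking as the earliest rise in ribosomal protein and other growth transcripts within each taxon, relative to its own time zero. Otherwise, the most abundant organism will simply appear to win.

BONCAT with sorting and amplicon sequencing is better if you need evidence of translation, but I'd trust it mainly at 60 minutes or later, because milk supplies competing methionine and particles that complicate sorting. Heavy water with Raman suits single-cell activity measurements, but early signal will be weak and names require extra work, so I'd skip the train.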